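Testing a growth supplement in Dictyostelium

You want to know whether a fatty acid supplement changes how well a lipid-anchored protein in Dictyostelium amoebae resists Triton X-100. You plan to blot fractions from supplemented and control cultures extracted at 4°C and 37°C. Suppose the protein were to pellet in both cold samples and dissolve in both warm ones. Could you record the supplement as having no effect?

Run a 20°C extraction beside the other two before recording anything. Cold and warm samples show that the protein dissolves somewhere between them, but that point may differ between cultures.

Large differences can hide there. At 20°C, acylated reporters mostly pellet in wild-type Lotmaria passim and dissolve in its LpBBS2 mutant, although the strains agree at 4°C and 37°C. Whether that comes from looser raft association or from smaller cells supplying less membrane, the extra extraction is what exposes it.

Give equal numbers of washed amoebae 10 minutes in 1% Triton X-100 preset to each temperature. Separate the fractions, match their volumes and blot equal portions. Check that cytosolic GFP is soluble throughout.

Your protein may turn over at another temperature. If it is soluble in both cultures at 20°C, try cooler, and if it is wholly pelleted in both, try warmer. Then hold that setting, replicate with fresh cultures, and record detergent resistance as unchanged only if the pellet-to-soluble ratios agree there too.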